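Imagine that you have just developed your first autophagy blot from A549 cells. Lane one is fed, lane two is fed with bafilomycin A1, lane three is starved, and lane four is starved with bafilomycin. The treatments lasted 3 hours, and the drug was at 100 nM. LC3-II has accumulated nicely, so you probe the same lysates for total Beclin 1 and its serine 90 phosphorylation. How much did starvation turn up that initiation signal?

Use lanes three and one. In each, divide phospho-S90 by total Beclin 1, and then divide the starved value by the fed value.

Why not four and two? You have learned that bafilomycin blocks the lysosome, so you might expect everything upstream to stay put. But this routine dose turns on S90 phosphorylation even when cells have plenty to eat. Lane two is already stimulated, and putting it in your denominator can hide part of the starvation response. Nor can you simply subtract the drug's contribution, because the effects may not add.

Compare lane two with lane one to learn how much the drug does in your hands, since there is no dependable standard figure. If it rivals starvation, try a shorter treatment.

We suspect reactive oxygen species, because N-acetylcysteine can prevent the rise, but the evidence is narrow. Test it by giving separate fed dishes 5 mM for an hour before drug or vehicle.

You still need all four lanes for flux. Take loading-normalized LC3-II, and calculate two minus one and four minus three.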